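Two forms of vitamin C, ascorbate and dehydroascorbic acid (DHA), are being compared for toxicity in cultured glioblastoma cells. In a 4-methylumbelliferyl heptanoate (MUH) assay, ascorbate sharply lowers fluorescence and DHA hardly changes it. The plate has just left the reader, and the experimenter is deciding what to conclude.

**1. Which result most needs confirmation?**

The flat DHA result does. MUH measures esterase activity, which can appear normal after DHA even when cell protein is roughly halved.

**2. How should it be checked?**

Immediately wash and fix the same wells, stain their protein with sulforhodamine B, and count parallel wells. Compare percentages of control at each dose, since agreement for ascorbate proves nothing about DHA.

**3. What if protein and counts both fall?**

Trust them, report both assays, and call DHA active but less potent than ascorbate.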